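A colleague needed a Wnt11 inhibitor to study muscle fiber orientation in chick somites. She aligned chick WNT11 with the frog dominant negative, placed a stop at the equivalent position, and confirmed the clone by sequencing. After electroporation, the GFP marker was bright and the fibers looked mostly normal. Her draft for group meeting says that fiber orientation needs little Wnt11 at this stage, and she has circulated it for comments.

The conclusion is premature because the construct may barely inhibit. Matching endpoints need not match in potency: a 12-residue shortening improves the human WNT11 inhibitor yet impairs its frog counterpart. That single pair cannot predict chick.

She should compare the aligned stop, one about 12 residues earlier, and another neighbor at equal doses, without added tails. GFP does not report Wnt abundance, so she needs a loading-normalized blot against a shared epitope. She should pick a version that approaches full-length protein levels and mimics independent knockdown on a readout where excess WNT11 behaves differently.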